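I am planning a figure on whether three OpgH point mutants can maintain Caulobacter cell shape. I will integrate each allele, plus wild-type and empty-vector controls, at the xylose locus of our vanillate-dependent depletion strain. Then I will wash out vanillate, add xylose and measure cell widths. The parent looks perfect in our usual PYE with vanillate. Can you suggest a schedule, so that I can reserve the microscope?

Your booking depends on getting those five derivatives, so schedule their construction in M2G with vanillate. The parent's appearance in PYE is misleading, because introducing another construct can fail in that medium. You could lose weeks, or mistake an empty plate for a toxic allele. Low osmolarity is the suspected cause, though it has not been demonstrated.

In the first week, grow the parent, recover the electroporations and select integrants in M2G with 0.5 mM vanillate at 30°C. Expect colonies after roughly three to five days. Keep the inducer present, because depletion is lethal in minimal medium too.

In the second week, restreak on the same medium, verify each allele and freeze stocks. If even the controls are missing, check the medium and inducer before scaling up.

Reserve the microscope for the third week, when the verified strains can return to PYE with vanillate. Wash them, transfer them to PYE with xylose, and image hourly for about eight hours. The empty-vector control should bulge near the stalked pole at around five hours. Compare each mutant's widths with both controls.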